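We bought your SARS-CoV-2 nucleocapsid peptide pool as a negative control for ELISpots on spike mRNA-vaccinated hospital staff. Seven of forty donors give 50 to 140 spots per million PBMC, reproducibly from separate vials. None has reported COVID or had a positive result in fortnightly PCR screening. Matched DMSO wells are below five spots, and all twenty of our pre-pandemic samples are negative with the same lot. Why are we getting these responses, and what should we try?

My best bet is unnoticed infection. The vaccine encodes no nucleocapsid, and T cell memory outlasts detectable virus. Fortnightly PCR misses brief infections and anything before screening began, and your clean controls argue against a faulty pool. Cross-reactive seasonal coronavirus T cells come second, given your negative pre-pandemic samples.

1. Test anti-nucleocapsid antibodies, including archived sera. Positives support infection, but negatives don't exclude it, since vaccinees seroconvert less reliably and titres wane.
2. Retest the seven alongside a few nonresponders with membrane and ORF3a pools, using 250,000 cells per well in triplicate and 1 to 2 µg/ml per peptide. Responses to several proteins strongly favour infection.
3. If only nucleocapsid responds, map it with subpools and test the corresponding OC43 and HKU1 peptides.

Use DMSO or an actin pool as your negative control. For now, report these seven donors separately as probable past infections, and analyse your results with and without them.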